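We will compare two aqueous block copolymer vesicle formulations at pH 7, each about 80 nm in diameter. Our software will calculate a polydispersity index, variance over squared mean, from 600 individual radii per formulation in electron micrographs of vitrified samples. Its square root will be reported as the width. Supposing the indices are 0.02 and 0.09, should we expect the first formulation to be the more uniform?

Distortion on drying would be the common objection, but vitrified specimens are never dried. What caught my eye was the use of one index to represent a distribution. When such a number is inferred from a bulk signal, unequal contributions can distort it. That is probably why the light scattering index of the same name can reverse vesicle rankings and give misleading widths.

That distortion requires particles to be weighted by the light they scatter. Yours are measured one at a time and counted once each, so the square root of your index is, by definition, their standard deviation divided by their mean.

Yes, expect the first to be more uniform. The spreads would be about 14% and 30%, a difference easily resolved with 600 radii each. Report them as proposed, calling the first relatively narrow and the second broad.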